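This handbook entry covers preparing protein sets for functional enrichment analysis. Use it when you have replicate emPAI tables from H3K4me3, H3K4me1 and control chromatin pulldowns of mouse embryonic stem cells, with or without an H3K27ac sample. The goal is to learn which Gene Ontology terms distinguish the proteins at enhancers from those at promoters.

The customary approach sends proteins with higher H3K4me3 scores to the promoter set and those with higher H3K4me1 scores to the enhancer set. Its flaw is that recovery reflects the marks on everything a protein occupies. Polycomb proteins blanket the surroundings of repressed promoters, where both marks are similarly scarce, and PRC2 tends to fall narrowly into the enhancer set. Because its subunits share annotations, this can make gene silencing look like an enhancer function.

1. Average the replicates and require fivefold or greater enrichment over the control, to remove background.
2. Assign provisional sets by the higher score and record H3K4me3/H3K4me1, because a label conceals its margin.
3. **Flag every PRC1 and PRC2 subunit by identity and hold it outside both sets.** The direction of a Polycomb near tie is undependable, even when replicates and subunits agree, since all sample the same chromatin. Interpret enhancer calls here as possible binding around repressed promoters.
4. Set other near ties aside as ambiguous, because similar recovery does not establish binding at both elements.
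5. If H3K27ac was measured, calculate emPAI(H3K27ac) / max[emPAI(H3K4me3), emPAI(H3K4me1)] to rank activity roughly. Require an emPAI of about 0.1 or more, since weak detections give noisy ratios. A low value with a near tie is only suggestive of repressed promoters.
6. Correlate available binned ChIP-seq signals with each mark, and inspect complete bound regions plus several flanking kilobases, because the pulldown samples more than summits.
7. Derive the near-tie cutoff from the margins of incorrect calls, and report each class's accuracy with and without Polycomb. Repeat this for new cell types or protocols, as the supporting evidence is limited.
8. Run the enrichment on the final sets, then again with Polycomb restored. Do not report a term as an enhancer function if it depends on those subunits.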